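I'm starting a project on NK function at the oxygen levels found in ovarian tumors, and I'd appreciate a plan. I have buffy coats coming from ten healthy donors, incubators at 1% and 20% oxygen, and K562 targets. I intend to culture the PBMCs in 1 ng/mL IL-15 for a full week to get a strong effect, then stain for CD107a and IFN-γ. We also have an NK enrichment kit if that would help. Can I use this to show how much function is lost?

Yes, but do the staining on day 3. At that point, expect both markers to be lower in hypoxia. After a week, you would probably find equal CD107a and higher IFN-γ at 1%. Your controls will have been dividing, and cytokine production drops over successive divisions, whereas the nearly static hypoxic cells hold on to theirs. That is a reasonable account of the IFN-γ switch, though a weaker one for degranulation.

Leave the enrichment kit on the shelf. With K562, enriched NK cells tend to respond similarly at both oxygen levels on either day. Stain the whole PBMCs with a division dye and then plate them.

Take your first few donors through both day 3 and day 7 to learn your own effect sizes. There is little evidence behind this timing, and other days could be better. It also comes from hypoxic cultures under pressure, which can itself increase degranulation.

At harvest, set up wells with and without K562 and return them to their original oxygen levels for five hours. For each donor and marker, use the percentages of positive NK cells to calculate:

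Ratio = (with targets − without targets at 1%) / (with targets − without targets at 20%).

Show the separate responses too, so nobody mistakes a fading control for hypoxic adaptation. Wherever IFN-γ comes out higher at 1%, gate on cells with the same number of divisions. If the difference narrows, suspect proliferation. Repeat that check if you later compare patients with healthy donors.

Your week-long cultures are still useful for measuring growth and K562 death. The killing defect begins by day 3 and persists on day 7, so normal CD107a cannot establish intact cytotoxicity. If cells run short, reduced granzyme B is helpful supporting evidence.

Should you switch to high-dose IL-15 or feeder expansion, work out the timing afresh, because those cells keep more of their killing ability in hypoxia.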